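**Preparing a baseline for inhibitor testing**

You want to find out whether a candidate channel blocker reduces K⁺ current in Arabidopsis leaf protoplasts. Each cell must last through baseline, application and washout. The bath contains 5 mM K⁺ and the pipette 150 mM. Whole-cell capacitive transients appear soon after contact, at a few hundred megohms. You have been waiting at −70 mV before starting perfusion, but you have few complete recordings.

These cells are open before they have a gigaseal. In that state, sustained negative voltage often makes inward current grow until the cell is lost.

**Remedy:** Command 0 mV before contact, during settling and between pulses, even though K⁺ channels stay open. The current usually falls and levels off within ten minutes. Check resistance with small steps before adding the blocker, since poor seals pass little current near zero. Brief negative test pulses are tolerated. This advice reflects one laboratory's experience, so track drift and survival in your first cells.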